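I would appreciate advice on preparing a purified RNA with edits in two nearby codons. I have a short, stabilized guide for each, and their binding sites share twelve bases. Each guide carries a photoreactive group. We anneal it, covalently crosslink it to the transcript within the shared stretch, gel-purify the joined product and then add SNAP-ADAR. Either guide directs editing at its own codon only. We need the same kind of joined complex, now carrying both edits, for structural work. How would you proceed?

Design one guide that covers both codons. Overlapping guides can often simply be mixed when they are free to leave the transcript, as short SNAP-ADAR guides appear to be in cells. Yours are crosslinked before the enzyme arrives. Whichever attaches first holds the shared bases permanently, so the ordinary expectation of competition is correct. Adding the second guide later would not free those bases.

1. Draft a guide whose duplex includes both adenosines, retaining the pairing that works at each site.
2. Place the crosslinker away from both editing positions so that it is less likely to obstruct the enzyme.
3. Test the guide without irradiation first. Sequester it with complementary DNA, reverse-transcribe, and calculate G/(A+G) at each site. If one site edits poorly, adjust its distance from the enzyme attachment point.
4. Anneal, crosslink, purify and edit as you normally do.
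5. Confirm both edits in the final material. Crosslinks can stop reverse transcriptase, so make sure your assay can read the joined RNA, or use nuclease digestion and mass spectrometry.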